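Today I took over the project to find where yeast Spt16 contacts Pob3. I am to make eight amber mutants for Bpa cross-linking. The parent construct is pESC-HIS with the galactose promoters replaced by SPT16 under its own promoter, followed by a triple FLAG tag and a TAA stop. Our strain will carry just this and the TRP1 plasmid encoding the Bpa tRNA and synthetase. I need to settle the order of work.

My first question is whether the parent is ready, since every mutant will inherit its backbone. With pESC-LEU, I would first cut the HpaI–SfoI segment out of the leucine tRNA gene upstream of LEU2, because that gene is reported to hamper Bpa incorporation badly. But it travels with the LEU2 marker fragment, and my markers are HIS3 and TRP1. I can go straight to mutagenesis.

I will begin with two of my positions and one known contact, using a single amber codon in each and the parent for comparison. Cultures grown with and without 0.5 mM Bpa will tell me whether full-length, FLAG-tagged Spt16 depends on the amino acid. Plenty of signal in unsupplemented cells would point to readthrough.

Next I will give the cells about 54 kJ per square meter of 365 nm light over 15 minutes on ice. When the known contact shows a shift needing both Bpa and irradiation, I will finish the panel. I will read blanks cautiously, given Bpa's reach of roughly 3 angstroms.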